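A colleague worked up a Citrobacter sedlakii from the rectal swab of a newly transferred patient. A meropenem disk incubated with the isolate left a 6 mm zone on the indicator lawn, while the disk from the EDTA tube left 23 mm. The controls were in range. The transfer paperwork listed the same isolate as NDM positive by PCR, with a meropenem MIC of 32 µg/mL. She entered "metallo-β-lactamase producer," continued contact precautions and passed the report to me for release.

Holding this report because of the species name would delay a correct result that infection control needs today.

There are times to doubt this pair of disk results. The test uses so many cells that a weak chromosomal serine enzyme, such as SED-1 in this species, can apparently exhaust the disk. EDTA with meropenem may then suppress those susceptible cells, restoring the zone as though a metalloenzyme had been blocked. The evidence for that is thin, but it matters when MICs are low or unknown and no carbapenemase gene has been found. Such an isolate needs MICs, PCR and a serine-inhibitor test or sequencing, with precautions maintained, since real metalloenzymes can also hide behind low MICs and negative PCR.

Here the transfer paperwork settles the matter. The organism resists meropenem at the ordinary MIC inoculum and carries an NDM gene, which explains both the drug loss and its reversal by EDTA. This species can acquire real metallo-β-lactamases. My colleague's reading is right, so I released it as written without further tests.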